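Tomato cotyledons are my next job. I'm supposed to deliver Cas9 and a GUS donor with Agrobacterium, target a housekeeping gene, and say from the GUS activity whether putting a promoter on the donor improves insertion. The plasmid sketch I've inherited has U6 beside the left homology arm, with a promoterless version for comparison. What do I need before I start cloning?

I need a right-end version too. In infiltrated Nicotiana benthamiana leaves at NbPGK, U6 there raises knock-in signal about fourfold, while left-end U6 gives no detectable gain. A flat result from this sketch wouldn't justify dropping the promoter. Tomato lies beyond that system, so I'll favor the right end and keep both.

I'll clone promoterless, forward left-U6 and reverse right-U6 donors into one vector backbone and run each with and without nuclease in three independent experiments. I'll advance whichever placement most raises nuclease-dependent GUS over the promoterless donor, probably the right.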